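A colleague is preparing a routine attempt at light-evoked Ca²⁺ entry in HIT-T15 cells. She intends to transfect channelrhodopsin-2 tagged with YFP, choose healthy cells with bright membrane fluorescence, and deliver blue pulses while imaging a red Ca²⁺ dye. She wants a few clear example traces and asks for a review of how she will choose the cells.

Choose the healthy, brightly labeled cells as proposed. Brightness misleads in this line when the tool is the STIM1 actuator hBACCS2, which depends on the cell's limited usable Orai and gives smaller responses at higher expression. That case calls for co-expressing ORAI1.

Her tool is channelrhodopsin-2, which is itself a channel. It depolarizes the membrane and thereby opens voltage-gated Ca²⁺ channels, without needing Orai as a partner. Membrane fluorescence is the usual guide to how much of it is in place. She should go ahead with her existing plasmid and selection rule.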